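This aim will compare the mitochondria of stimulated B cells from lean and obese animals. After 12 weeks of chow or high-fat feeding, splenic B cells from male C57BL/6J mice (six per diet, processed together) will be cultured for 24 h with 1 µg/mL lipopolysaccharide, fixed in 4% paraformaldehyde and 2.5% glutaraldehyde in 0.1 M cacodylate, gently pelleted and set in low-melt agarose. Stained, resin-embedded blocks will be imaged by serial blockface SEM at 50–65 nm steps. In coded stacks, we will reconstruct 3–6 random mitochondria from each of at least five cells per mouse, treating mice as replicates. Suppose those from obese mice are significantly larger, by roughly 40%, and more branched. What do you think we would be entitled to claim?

Serial blockface SEM images a resin block after each thin slice is removed, giving a three-dimensional record of structures as they were fixed. Mitochondria are typically a few hundred nanometres across, so steps of 50–65 nm cut each tubule several times, enough to measure volume and follow branches. Paraformaldehyde penetrates quickly and glutaraldehyde crosslinks firmly, and in a cell suspension both reach every cell almost at once. Pelleting and embedding come after the structure is stabilized.

Mitochondria can fragment under stress, so it is reasonable to ask whether culture or fixation could create the difference. To do so, preparation would have to fragment the lean group's mitochondria substantially more than the obese group's. Here the same cell type is processed together in the same medium and fixative, and glutaraldehyde at this strength leaves little time for fission. Shrinkage should affect both groups similarly, while shared fragmentation would tend to erase a difference in size and branching. Preparation is therefore an unlikely source of a 40% gap. If the cells respond differently to a day of stimulation in culture because of the donor's diet, that is part of what the aim sets out to measure.

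The sampling also supports the comparison. Random selection and coded stacks guard against favouring striking organelles, and although 15–30 or so mitochondria give a somewhat noisy mean for each animal, that noise is already reflected in a test using six mice per group.

You would be entitled to claim that, in male C57BL/6J mice, 12 weeks of high-fat feeding leads to individual mitochondria that are roughly 40% larger and more branched in splenic B cells stimulated with lipopolysaccharide for 24 hours ex vivo. Report it as a structural finding, showing the per-mouse values and confidence intervals for volume and branching.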